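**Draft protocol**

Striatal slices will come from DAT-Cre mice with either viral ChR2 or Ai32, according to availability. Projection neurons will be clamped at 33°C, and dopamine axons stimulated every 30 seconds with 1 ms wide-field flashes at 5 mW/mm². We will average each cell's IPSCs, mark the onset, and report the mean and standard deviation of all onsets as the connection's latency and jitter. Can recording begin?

**Comments**

This merges two preparations that may have different built-in delays. Mixing sets of values with different centres creates spread, even when each set is tight.

Reporter axons probably express less opsin and so fire later. Your standard deviation would count that offset as jitter, while averaging would erase the real sweep-to-sweep variation. The connection could appear imprecise merely because of the mice available.

With this stimulus, expect Ai32 currents to be delayed but not detectably more variable. Revise the analysis first:

1. Mark onset in each individual sweep.
2. Calculate a mean and a standard deviation for every cell.
3. Plot latency against sweep number, since drift inflates jitter.
4. Compare the two measures separately between routes, with confidence intervals.
5. Report Ai32 and viral latencies apart, even if their jitter agrees.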